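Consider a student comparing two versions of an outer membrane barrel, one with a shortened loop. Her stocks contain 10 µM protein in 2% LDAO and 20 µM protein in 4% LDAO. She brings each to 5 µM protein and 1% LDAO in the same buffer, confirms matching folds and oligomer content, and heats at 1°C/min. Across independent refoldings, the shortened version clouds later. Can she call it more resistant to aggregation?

You would have reason to hesitate if her cuvettes shared only a detergent-to-protein ratio. Raising both concentrations can push a midpoint upward, since the detergent may help more than the protein hurts. But look at what she actually heated. Both samples contained 5 µM protein and 1% LDAO, so there is no concentration difference to explain the shift. She should fit each curve, subtract the midpoints, and report the difference with its replicate uncertainty. Yes, the shortened version resists aggregation better under these conditions.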